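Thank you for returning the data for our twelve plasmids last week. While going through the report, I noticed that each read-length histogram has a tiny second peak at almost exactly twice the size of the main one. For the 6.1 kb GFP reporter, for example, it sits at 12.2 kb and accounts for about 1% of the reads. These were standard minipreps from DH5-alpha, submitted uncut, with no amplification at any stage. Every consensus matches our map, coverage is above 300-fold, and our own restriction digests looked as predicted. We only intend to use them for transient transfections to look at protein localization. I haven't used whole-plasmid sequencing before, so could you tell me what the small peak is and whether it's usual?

The small peak is almost certainly plasmid dimer, meaning two copies joined head to tail in one circle, and about 1% is entirely usual. Dimers arise by recombination as plasmids replicate in E. coli, and a few occur even in recA-deficient strains such as DH5-alpha.

Your digests looked normal because a dimer cuts into the same fragments as the monomer. It also carries the same sequence, so it leaves the consensus unchanged and expresses the same protein.

All twelve preps are fine to use for your localization experiments as they are. If a future prep ever shows dimer as a major peak, retransform and choose a colony whose uncut plasmid runs as a supercoiled monomer on a gel.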